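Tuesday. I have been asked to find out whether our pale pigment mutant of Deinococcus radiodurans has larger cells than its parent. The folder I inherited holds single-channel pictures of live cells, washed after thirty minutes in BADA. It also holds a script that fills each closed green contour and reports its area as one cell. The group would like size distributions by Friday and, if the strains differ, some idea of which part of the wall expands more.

Before running anything, I need to know what a green contour encloses. This pulse labels the outer wall of D. radiodurans but leaves even growing septa essentially invisible. Two sisters can therefore share a contour, and a strain that merely separates late could appear to have bigger cells.

I need new pictures. I will use about 30 µM BADA at 30 °C, add 15 µM Nile Red after 15 minutes, and wash at 30 minutes. The script must take its boundaries from the red membranes. Support for the dark-septum pattern is narrow, so I will inspect both channels in the mutant too.

The missing label helps with their second question. After one doubling without dye, the old septum becomes a red-only stretch of outer surface. I can measure green and red-only lengths in freshly separated pairs before and after, following one cell's wall into its two daughters and omitting their new septum. Whichever length rises has grown, as long as BADA stays in place and each stained strain doubles normally.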